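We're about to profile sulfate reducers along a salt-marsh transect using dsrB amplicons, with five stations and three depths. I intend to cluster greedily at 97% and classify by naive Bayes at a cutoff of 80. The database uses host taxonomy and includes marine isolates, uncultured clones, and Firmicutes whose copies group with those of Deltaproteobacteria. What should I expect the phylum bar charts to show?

They may show a sizeable unclassified band, and the reason to suspect it is that some of your references sit beside sequences from another phylum. Whenever a gene's closest relatives belong to distant organisms, resampling a query can return a different lineage from one round to the next. This probably drains support from every rank except the broad one they all share.

In your data, OTUs near those mixed branches are the candidates to stop at Bacteria. Both groups would be undercounted, and a station rich in such sequences could look unusually novel. The diverse gene nrfA is prone to this loss of names. I can't say how much dsrB will suffer, and it may be little if your sequences fall where the two trees agree.

To find out, assign each reference copy to a clade on a protein tree, retaining clones that fall within clades and padding their missing ranks. Make a second taxonomy with the clade before every rank, as in `CladeX_Bacteria;CladeX_Phylum;`, and compare the fractions assigned using the same sequences in both. If the conflict matters, the prefixed version should recover clades even where the phylum stays uncertain. Check errors on held-out references. Try OptiClust at 97% too, because greedy clustering can coarsen names and mask differences in diverse genes. Then chart clades with their deepest supported taxa.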